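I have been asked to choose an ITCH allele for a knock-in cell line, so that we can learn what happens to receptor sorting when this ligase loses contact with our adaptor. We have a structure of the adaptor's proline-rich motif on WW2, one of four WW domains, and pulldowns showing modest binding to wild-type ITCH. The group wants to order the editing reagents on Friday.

The natural first choice is to delete WW2 and call the allele binding-deficient. But WW2 and its neighbouring linker help hold ITCH shut. Below saturation, recovery roughly tracks accessible fraction divided by dissociation constant, summed over sites. If deletion exposes the other WW domains, our supposed loss-of-binding line could bind more adaptor than wild-type, and we would read its phenotype backwards. A destabilising substitution carries the same risk.

I will propose deleting the adaptor's motif instead, which should disable binding at every domain that recognises it.

Before ordering, I will compare wild-type and WW2-deleted ITCH in at least three pulldowns, normalised to captured bait, alongside a tag-only control. I will also test the isolated WW domains. Retained or increased binding, together with other positive domains, would indicate additional sites, and the motif deletion should abolish that binding.

Unmasking is only a hypothesis for this adaptor. To claim it, I would need to test an independent activating mutation with and without the WW2 deletion.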